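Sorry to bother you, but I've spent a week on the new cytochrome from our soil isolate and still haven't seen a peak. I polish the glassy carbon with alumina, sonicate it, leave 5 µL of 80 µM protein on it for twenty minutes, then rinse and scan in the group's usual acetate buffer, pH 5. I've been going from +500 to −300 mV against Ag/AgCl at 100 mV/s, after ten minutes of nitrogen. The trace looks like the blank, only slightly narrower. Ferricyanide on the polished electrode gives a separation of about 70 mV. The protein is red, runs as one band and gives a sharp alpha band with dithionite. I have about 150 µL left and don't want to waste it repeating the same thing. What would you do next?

I'd scan further negative first. Your limit of −300 mV against Ag/AgCl is only about −100 mV against the hydrogen electrode, and many bacterial cytochromes lie below that. The narrower trace suggests that something is adsorbing, and your ferricyanide result is fine.

Load another 5 µL, covered so it doesn't dry, and scan from +200 to −700 mV at 20 mV/s. Purge for twenty minutes and keep nitrogen over the solution, because oxygen reduction can hide peaks here. On the same film, try square-wave voltammetry (10 Hz, 25 mV amplitude, 2 mV steps), which is more sensitive. Run matching blanks first.

If that shows nothing, dilute 5 µL to about 80 µL in a microcuvette at pH 7 and add 1 mM ascorbate. An alpha band that appears only after adding dithionite supports a low potential. If ascorbate reduces it, your original window was probably right, and poor electrical contact is the likelier problem.

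For better contact, try edge-plane graphite in 10 to 20 mM buffer at pH 7, trapping 2 µL under a dialysis membrane instead of rinsing. If the protein is acidic, add about 1 mM neomycin to help it bind.

All this uses under 15 µL. Freeze the rest in small aliquots, reserving about half for a mediated optical titration in case neither surface works.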